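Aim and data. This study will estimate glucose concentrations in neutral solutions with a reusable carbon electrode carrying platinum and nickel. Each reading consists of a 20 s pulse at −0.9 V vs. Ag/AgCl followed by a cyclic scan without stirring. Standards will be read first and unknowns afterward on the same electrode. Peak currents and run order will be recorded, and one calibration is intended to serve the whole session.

Procedure and checks. Every scan will be followed by 60 s at −0.2 V before solution exchange, since the cathodic pulse alone allows a progressive low bias. Oxidative cleaning will not be used, as even holds of 0 to +0.2 V impair reuse. Platinum here provides alkalinity, and the surface needing recovery is nickel, which is thought to retain gluconate when oxidized. Because the setting is provisional, we will plot raw currents against run order for the highest standard, using separate electrodes with no hold and with holds near −0.2 V, and adopt the steadiest condition.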